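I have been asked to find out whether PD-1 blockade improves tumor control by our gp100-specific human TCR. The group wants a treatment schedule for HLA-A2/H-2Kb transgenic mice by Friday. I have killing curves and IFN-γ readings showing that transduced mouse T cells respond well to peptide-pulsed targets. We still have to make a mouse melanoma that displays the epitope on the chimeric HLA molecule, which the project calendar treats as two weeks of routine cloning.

A rushed experiment could say that PD-1 blockade adds nothing when the T cells never saw the tumor. If I make the usual single-chain trimer with mouse β2m and Y84A or a disulfide trap, this chimera may give no stimulation whatsoever. My schedule therefore depends on proving recognition first.

I will order human β2m leader, epitope, a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the anchored chimeric heavy chain, in that order. I will retain Y84 and add H74L, using mature numbering. Support for this combination is limited, and I cannot say which feature matters.

Once human β2m staining confirms expression, I need killing and cytokine release above an irrelevant-epitope trimer, with neat supernatant included. Pulsed cells bearing untethered heavy chain will verify the T cells, and a nearly nonbinding TCR will reveal overly permissive targets. If recognition is absent, I will alter β2m species and groove residues independently.

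Treatment starts only after I have compared engineered and parental tumor growth in our transgenics.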